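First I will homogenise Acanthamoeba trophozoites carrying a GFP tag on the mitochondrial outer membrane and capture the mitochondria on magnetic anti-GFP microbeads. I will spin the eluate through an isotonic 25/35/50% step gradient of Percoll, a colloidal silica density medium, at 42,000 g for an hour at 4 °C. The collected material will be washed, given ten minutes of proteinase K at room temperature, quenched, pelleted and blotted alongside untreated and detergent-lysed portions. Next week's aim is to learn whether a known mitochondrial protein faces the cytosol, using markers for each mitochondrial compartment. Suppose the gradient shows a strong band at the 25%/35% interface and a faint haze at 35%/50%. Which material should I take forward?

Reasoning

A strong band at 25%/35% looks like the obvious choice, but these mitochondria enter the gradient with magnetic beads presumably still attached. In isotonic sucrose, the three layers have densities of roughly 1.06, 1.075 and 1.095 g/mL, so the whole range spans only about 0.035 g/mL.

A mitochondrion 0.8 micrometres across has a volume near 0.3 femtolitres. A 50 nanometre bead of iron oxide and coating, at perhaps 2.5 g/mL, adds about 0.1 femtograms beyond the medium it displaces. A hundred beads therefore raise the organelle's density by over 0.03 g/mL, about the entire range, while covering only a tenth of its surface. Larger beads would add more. But I guessed both the number of beads and their density, and ten lighter beads would barely matter. Does the gradient itself suggest heavy loading? A population weighed down to varying degrees should leave substantial material at the lower interface or below it, yet all that is described is a faint haze. The input has also been selected for a mitochondrial surface tag, so its dominant band is most simply explained as mitochondria.

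Could the protease change where they settle, by stripping beads or other material from their surface? It is added only after collection, so it cannot affect this gradient. What matters for the digestion is an intact outer membrane, since tears would make internal proteins seem to face the cytosol. The planned intermembrane space marker tests that, and the detergent portion shows whether the target is digestible.

I would take the strong 25%/35% band forward and wash, digest and blot it as planned. I am confident in that choice, and the compartment markers will check its identity on the same blot.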